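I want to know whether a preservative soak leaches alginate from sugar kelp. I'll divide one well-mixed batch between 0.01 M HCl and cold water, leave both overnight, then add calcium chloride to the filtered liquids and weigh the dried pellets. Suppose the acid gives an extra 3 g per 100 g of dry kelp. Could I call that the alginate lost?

Variation between plants is the usual worry, but your single mixed batch takes care of it. Look instead at the subtraction, which assigns an entire difference to one substance. If a treatment brings along material that the control lacks, that material stays in the answer. Digested foods, for example, can carry acids into gut bacterial cultures, and subtracting a water control makes those acids look newly produced.

Your acid can release other calcium-precipitable matter that cold water need not match, so you could reject a soak that removes hardly any alginate.

Pellets from dilute acid can be mostly non-alginate, richer in fucose than in mannuronic acid, and may exaggerate alginate tenfold or more. Some alginate may also stay dissolved. Follow the calcium with ethanol, hydrolyse both precipitates from each soak alongside a known alginate, and measure mannuronic and guluronic acids by anion-exchange chromatography. Compare the soaks on those amounts, summed across both precipitates.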